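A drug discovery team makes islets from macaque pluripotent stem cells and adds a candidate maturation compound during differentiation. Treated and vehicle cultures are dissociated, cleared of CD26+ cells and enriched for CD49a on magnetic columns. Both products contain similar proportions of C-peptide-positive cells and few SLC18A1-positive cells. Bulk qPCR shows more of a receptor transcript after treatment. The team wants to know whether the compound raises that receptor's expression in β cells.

The usual reading assigns the increase to β cells, but it assumes that the unidentified cells contribute nothing. δ cells can survive both selections, and neither antibody recognizes them.

Assuming similar RNA content per cell, the bulk signal is M = bB + dD + oO. Here b, d and o are the β, δ and other cell fractions, and the capitals are their expression levels. If δ cells replace nonexpressing cells, M rises by D times the change in d, even with b and B constant.

We therefore need d, which requires pairing C-peptide with somatostatin. Stain sparsely plated cells from each preparation and examine n DAPI-positive cells, with n in the several hundreds. Then d is the somatostatin-only count divided by n, and b is the C-peptide-only count divided by n. Tally double-positives and double-negatives separately. Binomial sampling gives d a 95% margin of 1.96 × √(d(1−d)/n).

Compare d between treatments, using it as a covariate if replicates allow. Co-stain the receptor with each hormone, because negligible δ signal argues against the dD term.

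Carryover is an inconsistent finding even in human cultures, so check it in macaque cells by also measuring INS, GCG and SST across all three sort fractions.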